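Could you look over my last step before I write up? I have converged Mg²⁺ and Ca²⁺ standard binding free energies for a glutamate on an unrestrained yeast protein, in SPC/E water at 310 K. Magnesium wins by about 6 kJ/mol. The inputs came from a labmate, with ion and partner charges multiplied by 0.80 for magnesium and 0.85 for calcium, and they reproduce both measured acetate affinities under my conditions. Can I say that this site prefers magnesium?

Simulated selectivity is only as reliable as each ion's attraction to a simple carboxylate. Trouble arises when both systems use 0.8, which can weaken calcium binding enough to give magnesium a spurious lead of around 3 kJ/mol. Your ions already have separate factors that reproduce acetate binding under your conditions, so go ahead without refitting.

Report your difference and its uncertainty alongside the existing acetate values. Provided it clearly exceeds the acetate difference, describe the site as favoring magnesium. Call this a prediction, since the protein's affinities have yet to be checked experimentally.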